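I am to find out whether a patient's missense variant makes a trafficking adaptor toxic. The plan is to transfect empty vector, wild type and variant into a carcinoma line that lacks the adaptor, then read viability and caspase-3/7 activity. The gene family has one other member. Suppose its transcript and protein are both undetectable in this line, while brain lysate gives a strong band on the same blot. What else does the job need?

My first thought is whether I can trust the wild-type control. A line that lacks a protein may still carry its function through a paralog. In HeLa cells, overexpressed wild-type JIP3 causes apoptosis that depends on JIP4, so a harmful variant can look no worse than normal protein. If my host expressed a paralog and wild type killed it, I would repeat the comparison with and without paralog knockdown.

But the only other family member is missing at both the RNA and protein levels, and the brain lane shows that the antibody works. An siRNA would have nothing to remove. It would just add a transfection and double my conditions.

I still need to normalize both readouts to empty vector and blot for matched construct expression. If wild type resembles vector and the variant clearly kills, that supports a toxic gain of function. If both kill alike, I cannot call the variant benign, and I will turn to inducible or endogenous expression. I will set up the three transfections as planned.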